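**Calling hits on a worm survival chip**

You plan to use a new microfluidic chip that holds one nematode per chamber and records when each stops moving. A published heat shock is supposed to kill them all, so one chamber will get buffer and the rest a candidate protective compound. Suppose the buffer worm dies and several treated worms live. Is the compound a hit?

That result cannot establish protection. If half of untreated worms survived, your control would still die every other run, on average. Published lethality can rest on one comparable subject, and some untreated African green monkeys survive a Nipah challenge reported to kill all. Whether your heat shock also leaves survivors needs measuring on this chip. Until many buffer worms have consistently died there, allocate control chambers by a power calculation that allows for survivors. Call hits from the survival difference between treated and buffer worms in the same run.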